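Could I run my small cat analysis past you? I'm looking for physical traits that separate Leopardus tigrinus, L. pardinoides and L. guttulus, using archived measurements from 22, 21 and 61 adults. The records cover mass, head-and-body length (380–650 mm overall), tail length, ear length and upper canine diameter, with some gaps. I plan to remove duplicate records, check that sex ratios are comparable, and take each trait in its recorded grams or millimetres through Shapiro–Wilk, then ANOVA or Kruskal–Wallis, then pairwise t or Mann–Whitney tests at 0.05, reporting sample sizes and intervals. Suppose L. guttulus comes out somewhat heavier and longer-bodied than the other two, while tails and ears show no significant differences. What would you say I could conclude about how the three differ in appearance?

Suppose the analysis concluded that L. guttulus is simply a larger cat with similar tail and ears, and this proved wrong despite clean records, balanced sexes and appropriate tests. The step none of those checks examines is the use of raw millimetres to describe appearance. A tail looks long or short relative to the body carrying it.

If the species shared one shape, the longer-bodied cat should have a proportionally longer tail and ears. Equal appendages on a larger body instead point towards different proportions. For illustration, a 260 mm tail is 57% of a 460 mm body but 52% of a 500 mm body. A modest size difference can therefore conceal a shape difference of similar magnitude. Body lengths also span 380–650 mm, so size-related scatter within species could obscure differences between the two smaller samples. This problem is likely here, because the supposed result is just what it would produce.

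Non-significance is also weak evidence of equality. With about 20 animals in two groups, and fewer where records have gaps, differences of several percent could be missed. The intervals may thus allow both equal lengths and proportional scaling, so shape must be tested directly.

The supported conclusion is that L. guttulus averages somewhat heavier and longer, with no detected difference in absolute tail or ear length. It does not follow that the three look alike in those features: the likeliest reading is that L. guttulus has a relatively shorter tail and smaller ears. To test this, log tail and ear lengths should be modelled against log head-and-body length, species and sex, using individuals with paired measurements and checking for common slopes. Tail-to-body and ear-to-body ratios would provide a readable summary, including for L. tigrinus against L. pardinoides.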